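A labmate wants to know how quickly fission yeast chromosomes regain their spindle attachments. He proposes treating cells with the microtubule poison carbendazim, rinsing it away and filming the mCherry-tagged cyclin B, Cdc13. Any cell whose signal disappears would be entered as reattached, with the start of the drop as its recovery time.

Cyclin loss shows only that the destruction machinery is running. In W303 budding yeast rinsed after three hours of nocodazole in raffinose/galactose, most cells that finish destroying cyclin B start with the checkpoint protein Mad2 still in foci, which normally flag unattached chromosomes. Should fission yeast share this behavior, his recovery times would be too early.

He should film Mad2-GFP in the same cells, with untreated controls, and score foci as Cdc13 starts falling. If arrest foci clear beforehand, he can use Cdc13. If they persist only after treatment, he should classify each cell by both markers.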